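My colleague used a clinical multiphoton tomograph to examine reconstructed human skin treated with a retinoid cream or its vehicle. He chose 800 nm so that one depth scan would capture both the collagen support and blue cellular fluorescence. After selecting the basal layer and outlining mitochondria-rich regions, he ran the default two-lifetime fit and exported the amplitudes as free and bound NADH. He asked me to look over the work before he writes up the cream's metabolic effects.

The amplitudes cannot yet carry those labels. Selecting the basal layer avoids the cornified surface, but basal cells are themselves rich in keratin. Its fluorescence passes the NADH filter, intrudes on mitochondrial outlines and decays in approximately 1.5 ns. The fit absorbs it into the bound term, lowering the free-to-bound ratio. Retinoids can also change keratin expression, which could imitate a metabolic response.

I recommend these revisions, of which the first matters most.

1. Repeat the metabolic scans at 720–750 nm, with detection around 450–470 nm. Keratin interference increases abruptly from about 780 nm and may dominate at 800 nm. Collagen can have a separate pass.

2. Verify the choice on the tomograph. Record NADH, keratin and a mixture at intervals between 725 and 810 nm, then do likewise for the constructs and a keratin-free culture. Lifetimes approaching 1.5 ns in the constructs but not that culture suggest keratin. Adopt a single setting short of the upturn.

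3. Keep the model a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response, without treating its quality as proof of molecular identity. An extra exponential is unlikely to separate the contaminant.

4. Present cream and vehicle as distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This reproduces better than individual components, although keratin remains part of it. Describe a₁/a₂ only as an apparent free-to-bound ratio.

5. Measure keratin in both groups by immunoblot. If practical, build constructs with keratin 5 or 14 silenced, alongside non-targeting controls. A drop in τm at the new wavelength would warn that keratin still contributes.

The write-up should acknowledge that this approach rests largely on solutions and flat cultures, which makes step 2 especially valuable in layered tissue. Silencing may also affect viscosity, pH or metabolism, so the controls can expose a problem but cannot be used to correct the original scans.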